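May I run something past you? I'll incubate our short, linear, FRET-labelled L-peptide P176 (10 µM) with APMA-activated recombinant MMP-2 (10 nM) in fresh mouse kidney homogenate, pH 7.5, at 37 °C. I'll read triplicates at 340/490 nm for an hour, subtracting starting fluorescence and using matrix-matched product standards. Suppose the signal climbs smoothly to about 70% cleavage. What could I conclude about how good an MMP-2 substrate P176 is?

A smooth rise to 70% cleavage could pass every planned check and still give the wrong answer about MMP-2. Subtracting starting fluorescence removes the initial background, and matrix-matched standards correct for quenching and absorption by the homogenate. Optical error is therefore unlikely to explain so large a signal. Neither step, however, identifies the enzyme responsible, and a cut anywhere between donor and quencher produces fluorescence.

That gap matters greatly in fresh kidney, which is exceptionally rich in peptidases. Mouse brush-border membranes contain abundant meprins and neprilysin, along with exopeptidases, and homogenisation releases cytosolic enzymes too. Many work well at pH 7.5, and a short, linear L-peptide is just the kind of substrate they degrade.

The observed turnover is 7 µM in an hour. For 10 nM MMP-2 alone, this would require about 700 turnovers per enzyme, or a catalytic efficiency of roughly 3 × 10⁴ M⁻¹ s⁻¹ if the substrate is well below Km. That is plausible for MMP-2, so the curve would look convincing. Yet unless the homogenate is extremely dilute, its own peptidases could readily supply all of that activity. Tissue inhibitors may also suppress some of the added MMP-2, making its active concentration uncertain.

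The result would show that P176 is cleaved in this mixture, probably in large part by kidney peptidases, and would not establish whether it is a good MMP-2 substrate. That requires initial rates with activated MMP-2 in defined buffer across several peptide concentrations, giving kcat/Km, with the cleavage site confirmed by LC-MS. The contribution in tissue should then be measured using homogenate with and without added MMP-2, matched for APMA, and with an MMP-2-selective inhibitor. EDTA or a broad hydroxamate inhibitor would not settle it, because these also inhibit other kidney metallopeptidases.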